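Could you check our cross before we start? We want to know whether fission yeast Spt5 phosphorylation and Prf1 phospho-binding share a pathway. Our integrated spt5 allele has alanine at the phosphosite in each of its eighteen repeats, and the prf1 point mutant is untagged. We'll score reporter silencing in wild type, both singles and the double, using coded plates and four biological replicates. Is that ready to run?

Scoring faint colony colours invites bias, but your coded plates cover that.

An allele rewritten throughout a repeat array makes me ask whether anything else changed during construction. An extra alteration can be silent alone yet distort a genetic interaction. With Spt5, cutting the array to seven repeats makes these two mutations synergize strongly, so that one pathway looks like two. That requires missing repeats, however, and your eighteen are the native number.

Your double mutant really is a double, tested at the length on which a pathway assignment should rest. Run the four genotypes as planned. With negligible background and single-mutant frequencies a and b, compare the double with a + b − ab for independence and with the larger single for epistasis. Report uncertainty across replicates, since those predictions lie close together at low frequencies.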